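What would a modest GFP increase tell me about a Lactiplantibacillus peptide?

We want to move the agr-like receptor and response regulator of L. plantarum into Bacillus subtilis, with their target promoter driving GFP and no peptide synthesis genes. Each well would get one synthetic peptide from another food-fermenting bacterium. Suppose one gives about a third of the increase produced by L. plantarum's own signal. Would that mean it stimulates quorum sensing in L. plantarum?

A reading like that arises when a peptide stimulates a transplanted receptor that has no other signal to respond to. A weak activator could produce it, but so could a peptide that reduces signalling once the natural ligand is present. Wells containing one peptide cannot separate the two.

This is a known problem with staphylococcal group-I AgrC and AgrA in B. subtilis, where some native inhibitors activate alone, although most do not. For your receptor, treat it as a risk to check.

Start by measuring your usable range. Read cells without induction of the receptor genes, with induction, and with induction plus the cognate peptide. If the last two are close, less inducer is the first thing to try.

Then hold the cognate peptide at a fixed activating dose and compare wells with and without each candidate, including a known inhibitor if one is available. A candidate that raises GFP alone but lowers it in the mixture may be a partial agonist in this reporter. Call yours an L. plantarum activator only after that competition test and confirmation in an L. plantarum reporter.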